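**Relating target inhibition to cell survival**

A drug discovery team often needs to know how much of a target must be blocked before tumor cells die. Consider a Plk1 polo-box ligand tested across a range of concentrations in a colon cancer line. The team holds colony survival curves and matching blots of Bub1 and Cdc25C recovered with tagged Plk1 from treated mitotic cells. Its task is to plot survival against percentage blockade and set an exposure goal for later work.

The exposure goal depends on the blockade axis, and these blots can inflate it. Bub1, and probably Cdc25C, must be primed by Cdk1 before binding. When Plk1 is inhibited, such partners can lose from a third to more than half of their recovery without being displaced. The likely cause is weakened positive feedback from Plk1 to Cdk1, and neither nocodazole nor okadaic acid assures protection. A concentration that appears to block three quarters of binding might block only half.

Build the axis from the self-primed partner PBIP1/CENP-U as follows.

1. Choose a gel and antibody that reveal its slow-migrating, phosphorylated species.
2. Subtract background from that species in each precipitate and divide by recovered bait to obtain R. At each concentration, F = R(compound) / R(vehicle), and apparent blockade is 1 − F.
3. Quantify phosphorylated and underphosphorylated PBIP1 individually in the lysate. If the former declines, reduce the treatment time or concentration, even when total protein is constant.
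4. Make a resistant bait by mutating a residue that contacts the ligand. For the allosteric pocket between W410 and F559, use F559D. Establish in vitro that the mutant escapes inhibition and retains phosphopeptide binding.
5. Run the same series with this bait. Direct blockade lowers F only for wild type, whereas a decline with fully resistant bait signals indirect or off-target action.
6. Plot survival against the PBIP1 values that pass both checks, and read the exposure goal from that curve.

The expression 1 − F(wild type) / F(resistant) offers an unvalidated estimate of direct blockade, provided indirect effects multiply recovery equally in both lines. It cannot replace step 3, since ligands may alter wild-type kinase activity while the mutant continues priming.

Support for this approach is limited, and reports conflict. Determine whether Bub1 falls on resistant bait in the line being used.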